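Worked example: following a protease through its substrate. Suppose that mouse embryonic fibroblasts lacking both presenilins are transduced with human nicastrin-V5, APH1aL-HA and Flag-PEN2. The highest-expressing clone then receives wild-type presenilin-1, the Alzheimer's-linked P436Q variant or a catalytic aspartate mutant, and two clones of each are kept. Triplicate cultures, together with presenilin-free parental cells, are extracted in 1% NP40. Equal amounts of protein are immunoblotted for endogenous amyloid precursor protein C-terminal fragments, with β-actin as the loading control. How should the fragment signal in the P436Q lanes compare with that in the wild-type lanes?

The fragments you are blotting arise when α- and β-secretase shed the ectodomain of endogenous APP. They remain in the membrane until γ-secretase cuts them or lysosomes degrade them, so their level runs inversely to γ-secretase activity. P436Q lies immediately beside presenilin's conserved PAL motif, which is important for catalysis, and should impair the initial cut that removes the fragment, as well as shifting the amyloid-β products.

One concern is that three tagged, overexpressed human partners could alter the enzyme. To change your answer, they would have to selectively repair P436Q or cripple wild type. That is unlikely, since they are presenilin-1's normal partners and all the lines come from the same parental clone. Clearance of the fragments by wild type will directly show that the tagged complex works. More plausibly, abundant enzyme acting on scarce endogenous substrate could compensate for part of the defect. That would narrow the gap, but a substantial catalytic impairment should still raise the steady-state pool.

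The fragments could also be lost to other routes or left behind during extraction. Lysosomal disposal will limit their accumulation, but operates in every line, and the presenilin-free cells show how much can build up despite it. NP40 at 1% extracts these small membrane proteins well enough for the comparison. It also dissociates γ-secretase, which helps here by preventing further cleavage in the lysate. Neither route is likely to hide the difference selectively.

You should therefore see a stronger C-terminal fragment signal, relative to actin, in both P436Q clones than in the wild-type clones. Wild type should give faint bands, the parental and aspartate-mutant cells should give strong ones, and P436Q should most likely fall between them. With comparable presenilin expression, that indicates partial loss of cleavage, although the fold increase is not a direct measure of the activity lost.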